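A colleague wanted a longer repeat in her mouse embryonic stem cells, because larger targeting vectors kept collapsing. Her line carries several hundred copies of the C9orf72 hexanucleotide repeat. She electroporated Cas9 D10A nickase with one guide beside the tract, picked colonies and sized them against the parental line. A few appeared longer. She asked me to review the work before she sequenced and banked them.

Her approach is sound. A nickase can fail at the FXN and TCF4 triplet repeats, where an adjacent double-strand break from wild-type Cas9 is the better starting point. Her repeat is C9orf72, however, where nicking does produce expansions and favors them over contractions. Cutting there often causes contractions and deletions, so she has no reason to switch. Results vary between labs, so she should check her own against untreated subclones. She can then confirm length, purity and both flanks by sequencing, and bank the verified clones as planned.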